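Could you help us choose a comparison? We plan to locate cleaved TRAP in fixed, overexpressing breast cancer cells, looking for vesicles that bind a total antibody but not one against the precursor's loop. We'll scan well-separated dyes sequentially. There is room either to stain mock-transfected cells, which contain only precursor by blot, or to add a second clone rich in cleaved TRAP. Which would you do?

Bleed-through is the usual concern, but your dyes and sequential scans deal with it.

Notice, though, that you define the product by what fails to attach to it. An intact site can simply be closed off. Certain antibodies against HIV's envelope protein bind isolated subunits but not the closed assembly, probably because the subunits cover one another.

If folding or a partner closes off TRAP's loop inside vesicles, you will count precursor as cleaved. A second clone could repeat that error and seem to confirm it.

Choose the mock cells. Loop-negative TRAP vesicles turn up even where no cleaved form is detectable, probably through masking. Check your batch on a reducing blot, and stain and image both lines identically in three or more independent cultures. Should only the overexpressing cells show the mismatch, follow up by blotting isolated vesicles. Should both show it, describe the contents as cleaved TRAP, masked precursor or a mixture.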